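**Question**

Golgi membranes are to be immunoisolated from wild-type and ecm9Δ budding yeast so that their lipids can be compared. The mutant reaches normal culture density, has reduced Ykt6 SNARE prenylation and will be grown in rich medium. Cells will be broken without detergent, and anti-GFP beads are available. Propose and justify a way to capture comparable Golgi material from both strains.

**Model answer**

Capture requires attaching a handle to a resident protein and assuming that the fusion is equivalent in both backgrounds. Large attachments can interfere with a protein's work, especially alongside another defect. A purification tag on the cytoplasmic tail of the A2A adenosine receptor illustrates the hidden cost: antagonist binding is normal, but signalling suffers, probably through obstructed G protein coupling.

The familiar cis-Golgi residents, Anp1 and Mnn9, build cell wall mannan. A bulky tag probably weakens them slightly, and tagged ecm9Δ strains can be unobtainable even though the deletion alone grows well. It also happens that this mutant's Golgi is depleted of both proteins. Capture through either could therefore recover less material, or a biased subset of cisternae, whose lipids would be mistaken for those of the whole compartment. Relocating the tag would not correct that depletion.

The handle should lie outside the impaired pathway and preferably be proven in this mutant. I would use Yol107w with C-terminal 3×EGFP, which both backgrounds tolerate and which supports Golgi purification. I would tag the strains in parallel, compare total and punctate fluorescence, and blot for the fusion in inputs and eluates. I would not normalise recovery to Anp1 or Mnn9, and would check that restoring ECM9 reverses any lipid difference.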